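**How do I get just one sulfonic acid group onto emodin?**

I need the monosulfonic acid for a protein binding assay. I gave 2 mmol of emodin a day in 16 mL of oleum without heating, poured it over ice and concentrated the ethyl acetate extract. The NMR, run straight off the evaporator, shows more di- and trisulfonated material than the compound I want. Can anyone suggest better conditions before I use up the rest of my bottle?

**Best answer:** Most people would try weaker acid or a difficult column, but your present batch is still changing. Away from excess sulfur trioxide, emodin sheds its extra sulfonic acid groups. Stir everything, unneutralized, in acetonitrile/hexane at room temperature for about three hours. You might expect a stubborn disulfonated isomer to remain, yet the di- and trisulfonated compounds all converge on one monosulfonic acid. The evidence is limited to emodin, so follow your batch by NMR with an internal standard, sampling every phase. Run the column after those extra signals vanish.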